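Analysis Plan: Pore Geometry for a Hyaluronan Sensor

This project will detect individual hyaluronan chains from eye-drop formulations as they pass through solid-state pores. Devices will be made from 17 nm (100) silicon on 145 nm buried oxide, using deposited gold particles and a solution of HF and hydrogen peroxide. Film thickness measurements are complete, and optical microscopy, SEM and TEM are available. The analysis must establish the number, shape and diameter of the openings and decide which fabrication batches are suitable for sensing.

We will etch at about 20 mM peroxide in concentrated HF and confirm roundness before reporting any diameter. The conventional criterion, [HF]/([HF] + [H2O2]) above 0.7, is inadequate for silicon this thin. Near 0.15 M peroxide, large particles can migrate across the film and open slits up to several micrometers long, probably because oxide obstructs downward etching while oxidant remains available. Those slits are under 10 nm wide, so a width measurement alone could pass a defective batch.

1. We will deposit 200 nm gold and count it by dark-field microscopy. Its diameter is well above 1.1 times the film thickness, beyond which particles detach in a low-peroxide bath and leave self-limited pores.

2. Etchant will be made fresh from water, 49% HF and 30% peroxide in volume proportions of 160:320:1. Exposed backside oxide will be protected, and each chip will receive 10–20 µL for about 60 seconds. Full HF precautions are mandatory, as 19 M HF can be fatal after slight skin contact.

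3. A test chip will be surveyed by SEM in fields several micrometers wide, then at higher magnification. Slits will trigger a repeat with half the peroxide and unchanged HF.

4. Oxide undercuts will be examined by differential interference contrast microscopy. A circular undercut, typically 200–300 nm across, will be scored as one round pore. Occasional surface tracks will not disqualify a chip. On suspended membranes, undercuts exceeding 180 nm will be taken to indicate open channels.

5. Diameters will be measured by TEM, with 4–5 nm and a spread near 1 nm expected. Batches will proceed to sensing once both shape and size are confirmed.

The basis for the peroxide setting is qualitative and confined to one HF level, leaving it unclear whether concentration or ratio is decisive. We will repeat the shape checks after any change in HF strength, doping or catalyst.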